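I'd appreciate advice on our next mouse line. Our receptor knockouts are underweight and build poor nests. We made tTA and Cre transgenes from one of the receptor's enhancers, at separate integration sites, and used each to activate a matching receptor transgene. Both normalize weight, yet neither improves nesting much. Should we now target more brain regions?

Score nesting first in receptor-normal mice carrying only tTA or only Cre, at the rescue copy number, against noncarrier littermates. An added copy of a gene's enhancer can itself disrupt one behavior, masking rescue even as weight recovers, and your lines share that DNA. Evidence is limited to one fly case, so this needs testing in mice. If both lines nest poorly, breed them out and rescue through an unrelated enhancer, after confirming that it reaches the same neurons and is harmless alone. If both nest normally, wider coverage is worth pursuing.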